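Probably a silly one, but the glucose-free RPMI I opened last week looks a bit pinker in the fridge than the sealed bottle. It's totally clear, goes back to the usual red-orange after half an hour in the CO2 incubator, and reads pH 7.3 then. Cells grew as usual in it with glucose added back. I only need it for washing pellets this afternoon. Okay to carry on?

Yes, carry on. An opened bottle loses CO2, which makes the bicarbonate-buffered medium slightly more alkaline and turns the phenol red pinker. Yours is clear, returns to pH 7.3 and supports normal growth, so it's fine for washing pellets. Just keep the cap tight between washes.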